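# Counting and collecting pheochromocytoma organoids

## Growth outside the dome

When dissociated adult human pheochromocytoma is plated in basement membrane extract domes, expect organoids to emerge outside the matrix. Imaging or harvesting only the dome misses these, lowering counts and recovery by an unknown amount. Why they form there is also unknown.

Look for small organoids outside from about two weeks, growing larger and more numerous. Inside, cells form a web by about three weeks, which often contracts into a dense cluster at about four. These timings rest on a single culture, and other donors can be slower. Allow five to nine weeks to first passage.

This pattern applies to first platings of adrenal tumours without known germline variants, in 15 µL domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. It is not established for hereditary tumours, paragangliomas or later passages.

## Handling the whole well

1. Image wall to wall at 4×, covering the floor and the dome's depth.
2. Feed two or three times weekly. Draw medium gently from a clear spot, and inspect it for organoids before discarding it.
3. Count outside organoids, any inside organoids and dense clusters separately. Use one size threshold throughout, and exclude aggregates present at plating.
4. At harvest, keep the medium and rinse the surrounding floor before dissolving the dome. Rescan the well for anything left behind.

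## Keeping the dense cluster

The cluster looks different from the organoids but expresses similar markers. Keep it, since it contains scattered chromaffin cells, and whether the outside organoids can renew alone is not established.

A workable way to passage is to dissociate both with Accutase, adding collagenase if needed. Pool the cells, add Y-27632, and replate in domes with 40% conditioned and 60% fresh medium.

## What the count means

Do not equate an organoid count with tumour yield, because the tumour origin of both organoids and clusters is unconfirmed. Chromaffin staining can be patchy or absent. Their SOX10 and nestin expression argues against purely stromal growth, but could reflect non-tumour sustentacular cells. Staining both fractions for synaptophysin, chromogranin A and SOX10 beside the original tissue describes their phenotype.

## Deciding where to image

Scan a few whole wells at plating and weekly until first passage, counting structures inside and outside the original dome outline. If any arise outside, keep whole-well handling. If growth stays inside throughout, dome-only imaging is appropriate for that donor and passage. If you cannot run these scans, harvest the whole well and keep both organoids and clusters.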